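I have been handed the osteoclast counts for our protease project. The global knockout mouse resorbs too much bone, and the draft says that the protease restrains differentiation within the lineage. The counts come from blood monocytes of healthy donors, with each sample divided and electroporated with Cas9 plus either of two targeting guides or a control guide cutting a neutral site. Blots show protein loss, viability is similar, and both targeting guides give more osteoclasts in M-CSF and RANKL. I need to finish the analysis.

The main thing is to compare edited and control cells within each donor, since people vary widely in how readily their monocytes form osteoclasts. I will average replicate wells, subtract the control mean from each guide's mean, and report the average difference across donors with a 95% confidence interval. My sample size is the number of donors.

Does the knockout mouse complicate the reading? It would if the cultured cells had come out of it. Precursors from a mutant body can retain the influence of its stroma and hormones, enough to create a whole phenotype in defined medium. But these monocytes came from healthy people and were divided before editing. Whatever each donor's body did to them, it did equally to every arm. There is no difference in history to remove, so the ordinary paired analysis stands.

The blots and the agreement between guides address failed editing and off-target cutting. If the intervals exclude zero, I will keep the draft's claim and specify human monocytes. I will leave open how much of the mouse's resorption this explains.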